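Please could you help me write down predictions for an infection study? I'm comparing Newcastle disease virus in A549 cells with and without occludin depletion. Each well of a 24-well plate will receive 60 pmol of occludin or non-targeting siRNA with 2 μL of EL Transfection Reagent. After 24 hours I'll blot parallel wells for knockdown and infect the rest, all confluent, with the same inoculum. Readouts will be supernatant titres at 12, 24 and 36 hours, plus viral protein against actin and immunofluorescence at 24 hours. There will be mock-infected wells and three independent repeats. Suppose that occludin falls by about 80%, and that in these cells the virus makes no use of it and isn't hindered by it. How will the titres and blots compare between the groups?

Both groups receive the same lipid, RNA dose and inoculum, so the comparison depends on whether anything besides occludin differs between them. Assuming about 0.5 mL per well, 60 pmol is roughly 120 nM siRNA, enough to cause some stress or interferon induction. The shared component should cancel against the non-targeting control, although sequence-specific effects need not.

The main concern is that occludin siRNA could leave fewer or less healthy cells. Actin normalisation would largely correct the blot for cell loss, whereas supernatant titres have no such correction. However, A549 cells are not expected to need occludin for short-term survival, and all wells are confluent at infection. A 10–20% cell deficit would shift titres by only about 0.05–0.1 log, within ordinary titration scatter. A convincing difference would require losing roughly half the productive capacity, or a strong off-target antiviral response. Nothing given suggests either, and marked toxicity would show in the mock-infected wells.

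Titres should therefore be indistinguishable between groups at 12, 24 and 36 hours, rising together and perhaps levelling off as cytopathic effects develop. The blots should show about 80% less occludin in depleted cells but similar ratios of viral protein to actin. Immunofluorescence should show similar infected fractions, with no viral signal in mock wells.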